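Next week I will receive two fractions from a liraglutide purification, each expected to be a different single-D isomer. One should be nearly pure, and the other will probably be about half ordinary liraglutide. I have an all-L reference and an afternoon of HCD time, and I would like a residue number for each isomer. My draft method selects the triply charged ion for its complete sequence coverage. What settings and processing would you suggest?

Change the selected ion to 4+. The triply charged precursor will sequence both fractions without showing where they are inverted. From 4+, a single central D-residue increases nearby doubly charged y ions.

Begin at 20% normalised collision energy and stay within 15–30%, favouring the largest difference from the reference over the brightest spectrum. Acquire 20 spectra for each fraction and the reference. Assign b and y ions within 10 ppm, listing each charge separately, and divide by the summed assigned intensity. Subtract the reference, t-test, and plot by position. Read only the doubly charged y series, since b ions and triply charged y ions do not mark the site.

A gain at y(n) suggests residue 31 − n or its predecessor, although that offset has support from just a few sites. Expect a weaker marker in the mixed fraction. Markers are known within positions 11–21 and several outer positions give none, so a blank plot cannot mean all-L.

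Use the afternoon to shortlist candidates at 4+, and give residue numbers once synthetic epimers confirm them.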